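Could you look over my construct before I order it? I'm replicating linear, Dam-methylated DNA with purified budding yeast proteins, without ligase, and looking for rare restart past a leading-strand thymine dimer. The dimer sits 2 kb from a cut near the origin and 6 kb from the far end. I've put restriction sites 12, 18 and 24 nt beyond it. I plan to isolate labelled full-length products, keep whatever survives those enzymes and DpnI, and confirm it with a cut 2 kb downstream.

Your three sites all sit where lagging-strand daughters can also resist cutting, and those daughters will pass your downstream test too. Re-priming gaps can exceed 85 nt, so spread the sites to about 20, 50 and 85 nt. Digest with one, two or all three enzymes, then run native followed by denaturing electrophoresis. Choose the shortest window whose resistant band loses its Okazaki fragments but keeps the 2 kb stalled strand and nearly 6 kb restart strand. These distances rest on qualitative evidence from one system, so let that comparison decide.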